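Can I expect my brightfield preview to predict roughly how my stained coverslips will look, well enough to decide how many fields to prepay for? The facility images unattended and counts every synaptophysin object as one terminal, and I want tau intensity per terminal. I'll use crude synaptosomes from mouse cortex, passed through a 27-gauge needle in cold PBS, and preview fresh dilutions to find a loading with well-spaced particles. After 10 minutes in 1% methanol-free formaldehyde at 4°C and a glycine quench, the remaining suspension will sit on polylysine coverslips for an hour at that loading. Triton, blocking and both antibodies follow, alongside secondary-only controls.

Your preview shows the spacing of visible particles in a fresh, just-dispersed suspension. The number you need for booking is how many separate synaptophysin-positive terminals remain in a field after fixation, settling and staining. Those agree only if the visible particles are mostly terminals, a predictable share sticks, and they stay apart.

A crude preparation contains myelin and free mitochondria, while small synaptosomes are hard to see in brightfield, so the first conversion is already loose. Incomplete attachment and washing loosen it further. If those were the only problems, you might simply buy extra fields. Nonspecific secondary binding is covered by your controls, and methanol-free fixative avoids solvent damage.

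Staying apart is the more consequential assumption. The needle disperses the material before the preview, but you then fix it in suspension, where particles that touch can become crosslinked together. Cold, brief fixation may limit this, but does not exclude it, and glycine stops further reaction without separating clumps. Diluting to the chosen loading will not separate them either. You could therefore preview well-spaced particles and plate clusters.

That would affect the result as well as the bill. The facility would count a cluster as one terminal, summing or averaging tau across several terminals and any attached axonal fragments. Secondary-only controls would look clean, and extra fields would just collect more of the same error. Clumping is a risk rather than a certainty, but your preview comes before the step most likely to make it permanent.

So do not prepay from the fresh preview. Take a small pilot at your chosen loading through the entire fixation and staining procedure, and inspect a few fluorescence fields with the facility's object outlines overlaid. If the objects are mostly isolated puncta around a micrometer across or smaller, divide your target terminal count by the usable count per field and book that many. If they are large or lobed, let the fresh, diluted synaptosomes attach in the cold first, fix them on the coverslip, and base the booking on those stained coverslips instead.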